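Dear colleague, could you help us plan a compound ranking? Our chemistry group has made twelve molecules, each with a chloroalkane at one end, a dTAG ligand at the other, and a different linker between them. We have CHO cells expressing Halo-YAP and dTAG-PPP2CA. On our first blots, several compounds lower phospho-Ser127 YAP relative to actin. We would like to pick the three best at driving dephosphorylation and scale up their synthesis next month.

Ranking by phospho-signal over actin is the usual approach, but it also rewards compounds that merely remove YAP. Chloroalkane Halo-dTAG bridges can cause such dose-dependent loss. They can make TFEB-Halo fade unshifted, even though PPP2CA readily dephosphorylates TFEB through a non-covalent bromoTAG-dTAG bridge. Whether YAP is vulnerable needs checking, so I suggest this plan.

1. Reblot for total YAP. Record total YAP/actin as abundance and phospho-Ser127/total YAP as phosphorylation, with a lambda-treated reference alongside.

2. Titrate the candidates in expression-matched lines carrying active PPP2CA, inactive H118Q or dTAG only.

3. Rank compounds by the fall in phosphorylation ratio that requires active enzyme. Flag any that lower abundance in all three lines as depleters.

4. If the series only depletes, pause synthesis and test bromoTAG-YAP with the same phosphatase. Start with 100 nM BDPIC for two hours, keeping those controls.

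5. Before scaling up, confirm bridging by co-immunoprecipitation and by competition with a 10- to 100-fold excess of a non-degrading tag ligand. Then check endogenous expression and YAP function.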